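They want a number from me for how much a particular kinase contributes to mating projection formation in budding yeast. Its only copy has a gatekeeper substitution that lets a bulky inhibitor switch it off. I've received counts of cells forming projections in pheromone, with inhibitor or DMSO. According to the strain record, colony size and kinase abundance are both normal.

What do the DMSO cells represent? They contain an enzyme with a remodeled ATP pocket, which may work poorly before any inhibitor arrives. A blot measures amount, and enough activity to build a colony may be too little to build a projection. These counts tell me only what inhibition does to this mutant, which could be a small part of the kinase's role.

I need two more strains in the same pheromone assay: the unedited parent, and the mutant with a wild-type copy integrated under its native promoter. All three get both treatments, in independent cultures.

Taking the responding fractions as W for the parent, U for the DMSO mutant and R for the inhibited mutant, I'll calculate R/W = (U/W) × (R/U). If the compound affects the parent, I'll first divide R by the parent's treated-to-untreated ratio.

U/W deserves my attention first. A tight interval around 1 means the original comparison was adequate. A low value that the added copy repairs means the kinase matters even if the inhibitor barely moves the count. Either way, inhibition may fall short of a null.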